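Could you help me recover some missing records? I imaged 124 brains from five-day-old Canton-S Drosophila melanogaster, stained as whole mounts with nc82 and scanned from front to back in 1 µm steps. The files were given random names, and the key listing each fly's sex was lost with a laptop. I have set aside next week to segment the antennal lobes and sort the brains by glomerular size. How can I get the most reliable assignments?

Sort them by eye using the male-enlarged regions of the protocerebrum, starting with the ring, arch and lateral junction. These are visible in your stacks as they are, and an informed observer can expect close to 100% accuracy on good preparations.

The male-enlarged regions are together about 40% bigger in males, with little overlap between the sexes. Your week of segmentation would measure a weaker signal and might get only about 85% right.

1. Prepare separate Canton-S brains of known sex. Incubate for two to three days at 4°C in primary antibody, and as long again in secondary, so that deep neuropil stains evenly.
2. Open males and females side by side and step through individual slices at matching depths. Navigate by landmarks, because these regions do not follow the usual compartment borders.
3. Follow the mushroom body peduncle to the ring of neuropil surrounding it, which is expanded in males.
4. Look above the central complex for the arch spanning the dorsal protocerebrum, which is thicker in males.
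5. Examine the lateral junction, where ring and arch meet, and the pars intercerebralis region at the dorsal midline. Males have more neuropil in both.
6. Take a large DA1 and large medial gamma lobe tips as extra support for a male call. Largely ignore female-enlarged regions, which are less consistent.
7. Have a labmate code fresh brains of known sex and test you. The evidence for visual scoring comes from one laboratory, so this check matters. If you miss more than the odd brain, revisit your landmarks and look for dorsal tears or poor antibody penetration.
8. Score your 124 stacks, leaving damaged or badly stained ones unassigned.

These features report how the brain differentiated, which can disagree with the chromosomes in sex-determination mutants. In your wild-type flies, the two should agree.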